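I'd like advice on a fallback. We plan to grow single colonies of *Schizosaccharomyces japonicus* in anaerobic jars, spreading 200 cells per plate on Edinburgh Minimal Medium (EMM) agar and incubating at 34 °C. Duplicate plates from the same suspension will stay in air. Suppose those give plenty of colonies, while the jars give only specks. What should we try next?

A dead inoculum would be most people's first thought, but your aerobic plates would exclude it. Notice instead that you're extending a method whose original form doesn't work for everyone. An unexplained weakness can follow a method into a new format, where the format gets the blame.

In liquid EMM at 37 °C, this yeast can grow about as fast without oxygen as with it, and needs no added sterols. Laboratories get mixed results, however, and the reason is unknown. I can only suspect the same of agar, but you might abandon perfectly good jars.

Go back to liquid for a pilot at 34 °C, comparing EMM with yeast extract with supplements (YES), with and without oxygen. Judge anaerobic growth after an anaerobic preculture in the same medium. If EMM fails only without oxygen while YES grows, try YES plates. For a defined option, use yeast nitrogen base without amino acids, adding 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. Both are tested as liquids, so confirm colony formation on a few plates before pouring a batch.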